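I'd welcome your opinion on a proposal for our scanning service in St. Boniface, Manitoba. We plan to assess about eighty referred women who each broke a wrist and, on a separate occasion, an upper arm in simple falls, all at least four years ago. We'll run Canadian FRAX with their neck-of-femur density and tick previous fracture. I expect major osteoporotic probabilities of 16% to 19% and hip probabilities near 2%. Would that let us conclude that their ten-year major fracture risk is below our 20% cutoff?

No, it would not. In Manitoba referral patients, FRAX underestimates risk after two or more old fractures, probably because the tick conveys neither number nor site. Confirm both fractures in each chart, calculate the scores as planned, and then multiply major osteoporotic probability by 1.3 and hip probability by 1.7. Your expected 16% to 19% becomes roughly 21% to 25%, and a hip probability of 2% becomes 3.4%. That reverses your conclusion. Compare the adjusted figures with your cutoff, and class women in that range as high risk.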